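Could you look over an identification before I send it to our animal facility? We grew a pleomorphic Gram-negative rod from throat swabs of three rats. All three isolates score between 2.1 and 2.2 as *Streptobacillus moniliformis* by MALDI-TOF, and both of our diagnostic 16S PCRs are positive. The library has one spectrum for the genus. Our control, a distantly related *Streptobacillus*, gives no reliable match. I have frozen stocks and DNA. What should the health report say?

Report "*Streptobacillus* sp.", with presumptive *S. moniliformis* in the notes, until you have sequences.

Your library has no close relative to compete for the match. A sister species with only about 90% average nucleotide identity (ANI) can share enough protein peaks to pass 2.0, and enough primer sites to pass both PCRs. Your control shows only that a distant relative fails. The host does not settle it, because rats also carry divergent lineages.

I would proceed in this order.

1. Sequence nearly the whole 16S gene, including the variable first 300 bases, and compare it with type strains. Expect about 99.8% identity or more for true members. Sisters can exceed 98%, so a 97% or 98% cutoff would merge them.
2. Align and concatenate *groEL*, *recA* and *gyrB*. Build a bootstrapped maximum-likelihood tree with type strains and several confirmed isolates. Name only isolates that fall inside the species cluster, since a well-supported neighbouring branch may be another species.
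3. If doubt remains, calculate ANI against the type strain in both directions. The boundary is 95–96%. Keep "sp." if no type strain matches.
4. Add spectra from sequence-confirmed strains to the library. Before trusting routine calls, check that the nearest relative separates, looking at a spectral dendrogram as well as scores.

Do not use biochemistry or G+C content as confirmation, because neither separates these species reliably. If the facility needs only the genus, you can skip sequencing.

Your isolates may well be *S. moniliformis*. Evidence for false matches is thin and results differ between labs, so their frequency is unknown. Comparing your sequence identifications with your instrument's calls will help show whether the problem affects you.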